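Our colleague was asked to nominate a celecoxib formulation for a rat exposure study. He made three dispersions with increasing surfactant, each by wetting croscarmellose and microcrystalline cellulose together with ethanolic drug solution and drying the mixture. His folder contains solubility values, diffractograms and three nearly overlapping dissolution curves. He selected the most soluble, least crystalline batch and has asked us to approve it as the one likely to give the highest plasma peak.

The nomination is premature. It relies on fast release, which neither high solubility nor low crystallinity ensures. All three candidates were also dried with cellulose, a step that can leave release faster or slower than that of a dry blend. Their overlapping curves could reflect a shared processing limit. Ezetimibe can behave this way, responding little to added surfactant yet releasing about twice as much early on when cellulose goes in last.

He should load the drug and surfactant solution onto croscarmellose alone, at about 2.5 parts per part of drug. After a day's drying at 40 °C, he should sieve it and add the cellulose dry. He should then compare early dissolution against both a dry blend and the same composition made his original way, with granule sieve fractions matched. That ranking should guide the nomination, as laboratories disagree about the effect and the recipe is unproven for celecoxib.

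He should also plan for a smaller gain in rats. Peak concentration may rise noticeably while total exposure changes only modestly.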